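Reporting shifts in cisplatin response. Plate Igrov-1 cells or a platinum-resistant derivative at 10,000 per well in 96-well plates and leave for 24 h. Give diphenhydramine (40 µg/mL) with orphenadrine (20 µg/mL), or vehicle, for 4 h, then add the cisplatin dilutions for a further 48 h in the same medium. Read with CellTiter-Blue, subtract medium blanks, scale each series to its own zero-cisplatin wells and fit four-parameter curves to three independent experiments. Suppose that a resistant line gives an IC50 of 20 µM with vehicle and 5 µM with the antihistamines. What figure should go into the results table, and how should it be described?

We have 20 µM divided by 5 µM, so the question is whether that ratio reflects a changed cisplatin response. The antihistamines are at roughly 150 and 70 µM for 52 h, which could well lower viability by themselves. Could that masquerade as sensitization?

Let's suppose the mixture alone leaves 70% of the signal and acts independently of cisplatin. Every point in that series is then multiplied by 0.7, including its zero-cisplatin wells. When we scale to those wells, the factor cancels and the IC50 stays at 20 µM. The same holds for a proportional effect on resazurin reduction. Independent toxicity therefore cannot produce this fourfold shift. We would be in trouble if the mixture left so little signal that we were fitting noise near the blank, but reproducible curves would argue against that, and the raw zero-cisplatin readings already let us check.

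We should enter a fourfold sensitization, defined as the vehicle IC50 divided by the antihistamine IC50, alongside the values of 20 and 5 µM and their uncertainty from the three experiments. We can describe it as “Diphenhydramine plus orphenadrine lowered the 48 h cisplatin IC50 of the resistant line fourfold (75%), measured by CellTiter-Blue and normalized to the matching cisplatin-free control.” We should give the antihistamine-only viability beside it. Any claim of complete resistance reversal would depend on how 5 µM compares with the parental IC50.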